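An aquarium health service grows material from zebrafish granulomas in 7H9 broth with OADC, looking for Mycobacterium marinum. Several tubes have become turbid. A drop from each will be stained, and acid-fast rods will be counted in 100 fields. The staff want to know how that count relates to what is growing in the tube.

Ordinarily one heat-fixes and stains, but much of a broth smear then rinses away. The count is proportional to cells deposited × fraction retained × fraction visibly stained, so poor retention mimics poor growth. Raising retention requires an adhesive, and the broth's albumin becomes one under UV-C. Therefore, follow drying and 2 hours at 65°C with 2.1 J/cm² on the bare smear. At 3.5 mW/cm², that takes 2,100/3.5 = 600 seconds. Because UV can lower the stained fraction, compare counts and color with shielded slides for this species.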